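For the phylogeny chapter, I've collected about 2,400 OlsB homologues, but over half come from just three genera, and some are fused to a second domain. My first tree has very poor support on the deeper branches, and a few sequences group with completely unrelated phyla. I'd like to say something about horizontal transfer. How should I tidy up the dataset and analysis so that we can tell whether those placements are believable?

Treat those placements as unproven, since paralogy, fusions and long branches can all mimic transfer. Cut fusions down to the OlsB domain, remove fragments, and cluster at about 90% identity. Then subsample the three dominant genera, aiming for 300 to 500 sequences while retaining the oddities and their closest relatives.

Align with MAFFT L-INS-i, trim lightly, and run IQ-TREE with model selection and 1,000 ultrafast bootstraps. Check that placements survive a mixture model and removal of long branches, then use an AU test against trees constraining each candidate to its expected group.

Inspect each candidate's contig for contamination, especially in metagenomic assemblies. Transfer is believable when a sequence nests within another phylum with at least 95% support and has ordinary host genes nearby. Deep branches may remain unresolved with such a short protein.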